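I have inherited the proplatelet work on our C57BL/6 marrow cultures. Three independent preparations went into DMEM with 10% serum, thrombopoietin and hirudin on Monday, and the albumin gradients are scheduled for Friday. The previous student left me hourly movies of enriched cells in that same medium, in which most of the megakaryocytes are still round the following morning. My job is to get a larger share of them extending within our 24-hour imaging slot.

I need different things from these cells before and after Friday. Until then they must cycle to become polyploid, so the serum stays. Afterwards I want them in G1, since proplatelets emerge almost entirely in that phase. Taking serum away seems to hold them there, so copying the old plating conditions would probably cost me yield.

As each gradient finishes, I will rinse the cells gently without serum and put them directly into warm, serum-free DMEM. I can omit hirudin then. Marrow cells usually depend on it in serum, but they respond to starvation without it.

Since the benefit has been inconsistent between labs, half of each preparation will go into complete medium, with thrombopoietin matched. I will image hourly and divide proplatelet-bearing megakaryocytes by all megakaryocytes, multiplying by 100. I also need raw counts and viability, because disappearing round cells would flatter that percentage. Tubulin staining should confirm that the beaded extensions are proplatelets. Starvation makes tips smaller and more numerous, so any morphology work must include the serum wells.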